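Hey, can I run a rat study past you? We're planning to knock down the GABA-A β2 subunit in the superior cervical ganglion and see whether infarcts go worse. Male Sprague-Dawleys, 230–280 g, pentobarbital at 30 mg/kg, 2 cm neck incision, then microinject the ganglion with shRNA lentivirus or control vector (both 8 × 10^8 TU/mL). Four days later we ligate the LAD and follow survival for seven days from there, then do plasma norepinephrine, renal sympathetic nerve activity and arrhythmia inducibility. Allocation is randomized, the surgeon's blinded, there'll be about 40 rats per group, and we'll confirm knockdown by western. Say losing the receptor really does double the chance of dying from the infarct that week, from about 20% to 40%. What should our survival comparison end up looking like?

You'd expect about 80% survival in controls and 60% with knockdown at day seven, or roughly 8 versus 16 deaths, with most of the separation in the first day or two after ligation.

Could the neck surgery or virus add deaths that you'd blame on the infarct? To create a false gap, they'd have to hit one group harder, and both get the same anesthetic, incision and viral titer from a blinded surgeon. Deaths from that small operation should also be uncommon and mostly occur well before ligation, when your survival clock starts. At worst you'd lose a few animals beforehand, which you'd report separately.

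So the straightforward expectation holds, and you should see the knockdown curve falling below the control curve, with a hazard ratio a little above two. With 40 per group, that true effect would reach significance by log-rank only about half the time, so report the confidence interval, or use about 80 per group if you need 80% power for survival.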